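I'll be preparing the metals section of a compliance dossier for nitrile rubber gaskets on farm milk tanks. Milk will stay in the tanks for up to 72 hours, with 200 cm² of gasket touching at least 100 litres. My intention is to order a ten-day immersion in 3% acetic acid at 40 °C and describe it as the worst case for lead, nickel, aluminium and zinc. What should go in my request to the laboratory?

Order 50% ethanol alongside the acid, since acid alone cannot support the words "worst case". Nickel from rubber can exceed its limit only in ethanol, and some elastomers behave that way for lead. Acid catches other failures, particularly for zinc and aluminium.

Ask for separate duplicates in each liquid, fully submerged in polypropylene tubes at 2 mL per cm² including cut edges, for ten days at 40 °C. Gasket-free blanks of both liquids should accompany every stage.

The laboratory should add ruthenium internal standard to the extracts and dilute them tenfold with 3.5% nitric acid containing 200 μg/L gold. Before ICP-MS, ethanol samples need sonicating at 70 °C for 90 minutes and making back to volume with 3.5% nitric acid. Require an investigation and a repeat for elevated blanks or inconsistent duplicates.

Assuming equal release per area, multiply the results by 0.004, your tank's 0.002 cm²/mL divided by the test's 0.5. Benchmarks borrowed from plastics and metals are 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc. Tabulate both liquids, and base each declaration on the higher figure.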